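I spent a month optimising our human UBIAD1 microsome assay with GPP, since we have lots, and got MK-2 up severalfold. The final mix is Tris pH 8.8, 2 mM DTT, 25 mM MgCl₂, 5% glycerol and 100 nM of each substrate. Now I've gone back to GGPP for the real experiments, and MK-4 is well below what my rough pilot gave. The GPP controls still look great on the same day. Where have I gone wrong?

I'd suspect the 25 mM MgCl₂. In human UBIAD1 microsomes at these substrate levels, added magnesium stimulates the GPP reaction but tends to suppress MK-4 formation from GGPP. The reason is uncertain, and some preparations benefit from magnesium even with GGPP, so confirm it in yours. Your GPP controls show that the enzyme, menadione and DTT are working, so you have probably just optimised into conditions that suit only the short donor. Much of the month's work should still carry over.

Keep everything else fixed and try GGPP with 0, 0.1, 0.5, 1, 2, 5 and 25 mM added MgCl₂ in duplicate. Alongside, run your exact pilot recipe with both the current GGPP and a fresh vial, plus one GPP control at 25 mM MgCl₂. I'd expect the best MK-4 with none added. Microsomes carry a little magnesium already, so supplement each donor's reaction only where you see a gain. Use low-binding tubes, keep magnesium out of the GGPP dilutions, and add GGPP last, after the microsomes, so that it has membranes to partition into. Letting it sit in a master mix risks losing it to surfaces.

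If the pilot recipe now works only with fresh GGPP, your stock has degraded or come out of solution during the month. Bring it to room temperature and mix well before sampling, and store the replacement in small aliquots. If even fresh GGPP fails in the pilot recipe, spike MK-4 into a quenched reaction and check its recovery and retention time, since a good MK-2 signal doesn't guarantee that you are extracting and detecting the greasier product.

Should the pilot recipe work but lowering or omitting magnesium not rescue the new mix, look at the substrate concentrations. A level of 100 nM is low, particularly if the pilot used more, so try 0.1, 1 and 10 µM GGPP, then titrate menadione. Repeat the magnesium titration from zero if you settle on much more GGPP. Failing that, return to the pilot and introduce your changes one at a time, judging each with GGPP. Before the real experiments, recheck the pH optimum with GGPP and that MK-4 formation is linear with time and protein.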